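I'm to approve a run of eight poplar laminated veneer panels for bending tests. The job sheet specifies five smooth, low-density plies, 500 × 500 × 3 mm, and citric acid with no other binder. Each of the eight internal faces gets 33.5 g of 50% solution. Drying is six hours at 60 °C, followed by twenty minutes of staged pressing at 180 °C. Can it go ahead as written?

Patchy uptake is the obvious worry, but smooth, light veneer is just the stock that absorbs evenly.

Eight faces for four joints, though, means that every interface is treated twice. I'd accept that with many ordinary glues. When the adherends provide the bonding material and have to touch closely, I can't count on a second application being harmless. It might keep them apart, make more steam or weaken them. These are guesses, and I shouldn't record any as the cause.

What is known for poplar with citric acid is the outcome: equally coated faces pressed together delaminate severely. We would probably lose the run, or measure plies sliding over one another and report that as the material's bending strength. The rate per face is fine, since 33.5 g over 0.25 m² is 134 g/m². I could halve it on each side, but I don't know that this works, because dose and placement haven't been separated.

I'll send the sheet back specifying four coated faces, each meeting untreated wood. The 33.5 g goes on top of each of the lower four plies, and everything else stays bare. We'll pencil-mark those faces before drying and check that they all point upward at layup. Pressing will be 5 minutes at 1.5 MPa, 10 at 3.0, then 2.5 each at 1.5 and 0.5. If the first panel separates, I'll look for overspray or an inverted ply before anyone adds acid.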